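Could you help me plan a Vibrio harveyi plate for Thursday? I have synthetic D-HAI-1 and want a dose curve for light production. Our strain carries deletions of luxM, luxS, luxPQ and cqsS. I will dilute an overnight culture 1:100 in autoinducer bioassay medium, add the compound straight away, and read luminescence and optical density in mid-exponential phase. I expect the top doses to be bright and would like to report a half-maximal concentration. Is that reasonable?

Yes, an ordinary single-signal titration suits this strain.

Your expectation would be unsafe in a luxM luxS mutant that kept all three receptors. There, the empty AI-2 and CAI-1 receptors go on phosphorylating the shared relay, so HAI-1 alone can leave a young culture almost dark. Your strain lacks luxPQ and cqsS, which leaves LuxN as the only one of those three receptors. Neither of the others can oppose the response, and any CAI-1 the cells make has no CqsS to act on. Go ahead as planned.

1. Prepare a threefold dilution series of D-HAI-1, running from a final concentration of 10 µM to below 1 nM. Keep the solvent concentration the same throughout.

2. Dilute the culture 1:100 and dispense it into triplicate wells for each dose. Include cells with vehicle only, and medium without cells as the blank. Use an opaque-walled, clear-bottomed plate to limit light spilling between wells.

3. Shake at 30 °C, since the cells need oxygen to glow. Read light and optical density together in mid-exponential phase, and confirm that the brightest wells are within the detector's range.

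4. For each well, calculate R = (light − blank light)/optical density, using blank-corrected density.

5. Fit R = bottom + (top − bottom) × c^n/(EC50^n + c^n), where c is the dose and n sets the steepness. Extend the series if either plateau is missing.

6. Repeat with independent cultures, and report the EC50 with its uncertainty, the genotype and the density at reading.

Reports of how strongly HAI-1 acts alone differ between laboratories, so use the vehicle and top-dose wells on your first plate to check your own induction range. You do not need to add AI-2 or correct for CAI-1. The curve can be read directly as this strain's response to HAI-1.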